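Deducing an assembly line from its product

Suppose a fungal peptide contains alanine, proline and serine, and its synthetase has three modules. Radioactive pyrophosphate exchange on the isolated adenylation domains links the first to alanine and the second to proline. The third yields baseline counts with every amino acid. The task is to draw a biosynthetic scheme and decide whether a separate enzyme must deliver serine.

Any scheme invoking an outside enzyme assumes that the third domain does not work, and these data cannot show that. Label enters ATP through the reverse of adenylation. A domain that makes its adenylate almost irreversibly may therefore seem dead. Evidence for this explanation is limited, but forward activity can be tested directly.

Offer the domain the full panel again, with ATP, magnesium and 150 mM hydroxylamine at pH 8, for 16 hours at 30 °C. Hydroxylamine captures adenylates as hydroxamates. Develop with acidic ferric chloride, clarify, and measure absorbance at 540 nm, subtracting an enzyme-free blank for each substrate. The strongest response clearly above the control lacking amino acid is the provisional substrate.

Next, weigh a construct bearing the phosphopantetheinylated thiolation domain before and after loading. Each residue adds its amino acid mass minus 18.01 Da, about 87 Da for serine. Supply roughly two equivalents of amino acid and ATP, since a surplus can allow repeated additions that conceal this shift. If serine loads, the scheme needs no outside supplier.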